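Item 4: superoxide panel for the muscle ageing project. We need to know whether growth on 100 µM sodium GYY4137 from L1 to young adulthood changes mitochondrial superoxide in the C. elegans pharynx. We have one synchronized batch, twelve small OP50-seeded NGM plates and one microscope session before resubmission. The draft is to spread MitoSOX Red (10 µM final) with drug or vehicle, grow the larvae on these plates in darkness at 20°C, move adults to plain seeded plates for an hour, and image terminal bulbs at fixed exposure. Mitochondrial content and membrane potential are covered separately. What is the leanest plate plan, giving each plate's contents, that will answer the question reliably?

What we would photograph is red product accumulated over more than two days, whereas we want superoxide in the young adult. Brightness depends on how much intact dye remains on the plate, how much the worm eats, and how much is oxidised and retained. Our separate measurements cover mitochondrial content and potential, so we needn't spend plates on those.

They don't cover what happens in the lawn. The draft leaves an oxidisable probe with live bacteria and a sulfide donor throughout development. If the donor changes dye oxidation there, directly or through OP50, the groups eat different mixtures, and we could see a convincing difference with identical mitochondria. Darkness prevents photo-oxidation and the clearing hour empties the lumen, but neither removes product already in tissue. We don't know that this happens, but a worm-free plate could at best reveal it after our only batch was spent.

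Staining afterwards without drug removes that shared exposure and avoids raising larvae on a mitochondrial cation. We might lose a rapidly reversible effect, so loading should last only a few hours. That risks a weak signal, making a paraquat control worth its plates. Unstained worms can come straight from the growth plates, and picking by stage handles any developmental delay. Red emission also includes nonspecific oxidation products, which limits our wording whatever the layout.

We should use ten seeded plates. Grow worms without dye on two GYY4137 and two vehicle plates. Stain young adults for four hours on three drug-free 10 µM MitoSOX plates: treated worms, vehicle worms, and vehicle worms with paraquat. Clear for an hour on three plain plates, then image alongside unstained worms. We can be moderately confident of detecting a substantial, persistent change, reported as MitoSOX oxidation in one batch.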